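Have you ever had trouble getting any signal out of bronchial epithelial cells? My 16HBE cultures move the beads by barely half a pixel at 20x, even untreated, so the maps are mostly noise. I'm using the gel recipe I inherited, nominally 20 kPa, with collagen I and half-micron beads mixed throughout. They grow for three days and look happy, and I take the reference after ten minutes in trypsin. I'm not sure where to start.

My best bet is that 20 kPa is too stiff for these cells. Try about 5 kPa, which should give roughly four times the displacement for the same traction.

Beads throughout the gel also blur the signal. Put 0.2 micron beads in a single surface layer and image at 40x.

Check that trypsin actually removes the cells, since three-day 16HBE sheets can hang on, leaving your reference still deformed. Adding 0.5% SDS after trypsin on an existing gel will tell you: further bead movement means incomplete release.

Next, compare 2, 5 and 20 kPa using small islands at 24 hours, because colony edges give clearer signal than confluent sheets. Image a bare region twice, correct for drift, and aim for displacements at least five times that noise.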